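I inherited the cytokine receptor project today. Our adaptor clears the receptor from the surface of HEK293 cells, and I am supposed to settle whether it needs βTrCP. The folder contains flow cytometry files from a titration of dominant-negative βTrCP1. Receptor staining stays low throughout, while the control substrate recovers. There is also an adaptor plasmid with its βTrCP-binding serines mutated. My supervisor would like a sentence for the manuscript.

Above all, I need a sequence-verified knockout of both paralogs, with each then restored individually. Vpu's preference for βTrCP2 reminds me that they need not substitute for each other. Extending the titration would settle nothing, since a dominant negative can rescue my control and still miss a dependent receptor.

I will calculate staining without adaptor over staining with it, line by line. If βTrCP is required, that ratio should sink toward one and rebound on restoration. The gap between wild type and serine mutant should likewise close and reopen. If it stays, I will check whether those serines support other interactions.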